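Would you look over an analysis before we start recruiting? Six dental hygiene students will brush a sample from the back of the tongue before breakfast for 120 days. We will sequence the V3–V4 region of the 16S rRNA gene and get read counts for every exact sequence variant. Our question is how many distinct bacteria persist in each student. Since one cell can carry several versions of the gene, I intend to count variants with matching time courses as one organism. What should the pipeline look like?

Put a genome search between finding a correlation and merging anything. On the human tongue, some variants from different families, such as a Haemophilus and a Neisseria, rise and fall almost in lockstep. Your rule would very likely turn two such organisms into one.

First, correlate the variants within each student, using both read counts and proportions. Treat the tightly correlated pairs as a list of candidates.

Next, classify both members of each pair against the Human Oral Microbiome Database. Search both with BLAST against whole genomes of the assigned taxa and their close relatives, and record each variant's best full-length match in every genome. This is the essential step, because a reference holding one sequence per species cannot show differing copies within a cell. Then sort the pairs as follows.

1. Keep the variants separate if each closely matches a different taxon and fits the other's genomes far worse than the copies in those genomes fit each other. Copies are usually about 99% identical, so anything below about 90% is clearly poor. Report that the two covary without giving a reason.
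2. If one genome contains both, plot their read ratio across the 120 days and look for samples where one is abundant alone. Merge provisionally if the ratio stays near the genome's copy ratio. For example, three copies of one and one of the other predict about 3:1. Keep both rows if the ratio wanders beyond counting and technical noise or either is abundant alone, since your student's strains need not resemble the reference.
3. If the variants are similar but no genome contains both, mark the pair unresolved. The resident strain may be unsequenced, and draft assemblies often collapse gene copies. Sequence isolates from that student if a key conclusion depends on the pair.

This lookup is workable, though its error rate has not been established, so save the matches behind each call. Give each student two totals, one with the unresolved pairs joined and one with them split.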